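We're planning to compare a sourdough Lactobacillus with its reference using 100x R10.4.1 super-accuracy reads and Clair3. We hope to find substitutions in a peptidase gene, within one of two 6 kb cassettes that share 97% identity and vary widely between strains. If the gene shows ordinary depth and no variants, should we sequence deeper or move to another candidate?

Your candidate combines a near duplicate with abundant strain variation. Wherever those meet, reads can be filed under the wrong copy, blurring a true difference until it is no longer called.

The other cassette could therefore make an altered peptidase look untouched, at ordinary depth, and you would abandon it too soon. More of the same reads would probably reproduce the same proportions.

Treat that result as unresolved and return to the data you have. Check both cassettes for mixed bases above the single-copy background. Run Medaka with the matching model: evidence for it is limited, but most alternatives share Clair3's blind spot. Then count the reads extending well into each cassette's unique flanks and build separate consensuses from them. Confirm that any mixtures clear, and move on only if the peptidase still matches the reference.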